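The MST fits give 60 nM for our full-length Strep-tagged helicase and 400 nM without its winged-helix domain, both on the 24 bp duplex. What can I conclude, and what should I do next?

The tagged deletion binds this duplex about sevenfold more weakly (roughly 1.1 kcal/mol), so the winged-helix domain may contribute to binding but isn't essential. That doesn't yet establish direct DNA contact, since the deletion could also destabilise the protein. Even an identical tag can obstruct contacts that only the truncation depends on.

1. Repeat in triplicate, ideally with independent preps. Check that both curves plateau, titrating the deletion to about 10 µM and keeping labelled DNA at 10 nM or less.

2. Compare both proteins untagged (or with the tag moved) on 24, 40 and 60 bp, since short duplexes can miss contacts. Favour the untagged results.

3. Compare folding and oligomeric state by thermal melt and gel filtration, and check A260/A280 for copurified nucleic acid.

4. Confirm the difference by anisotropy or gel shift.

5. Test direct contact using the isolated domain and basic-surface point mutants in the full-length protein.

6. Compare unwinding of a tailed or forked substrate at saturating protein to separate binding from catalytic defects.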